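Someone testing honey would expect catalase, which destroys peroxide, to reveal how much of the antibacterial effect peroxide supplies. But the enzyme also blunts another ingredient, methylglyoxal, by an uncertain route. The activity lost can therefore include some that was never due to the honey's peroxide.

Someone counting autophagy spots in amoebae would similarly trust the increase caused by a digestion inhibitor. Yet long treatment alters counts even in cells incapable of autophagy, possibly through side effects. Both measurements give a reagent's whole effect the name of its best-known action.

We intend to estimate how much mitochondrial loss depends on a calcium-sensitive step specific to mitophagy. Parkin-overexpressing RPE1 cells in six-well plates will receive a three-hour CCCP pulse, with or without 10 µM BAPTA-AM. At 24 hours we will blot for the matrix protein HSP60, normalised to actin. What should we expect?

This estimate also rests on a single treated-minus-untreated difference, which grows too large whenever the treatment disables a second contributor. The chelator stands where catalase did, and general autophagy where methylglyoxal did. Expect mitochondria to persist and the specific share to be overstated, although an HSP60 blot can miss retention that is clear under the microscope. There is no established correction to subtract, so follow the amoeba practice of finding gentler conditions.

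At 10 µM, BAPTA-AM can suppress general autophagic flux, so the retention cannot demonstrate a mitophagy-specific requirement. At 5 µM, expect weaker inhibition with no detectable loss of flux, although this window needs confirming in our hands.

1. Compare vehicle with 2.5, 5 and 10 µM, each with and without CCCP.
2. Measure flux as the normalised gain in LC3-II produced by two hours of 200 nM bafilomycin.
3. Measure HSP60 retention by immunostaining, not by blot alone, at a dose whose gain matches vehicle closely.
4. If only flux-suppressing doses preserve HSP60, report that chelation cannot establish a specific role.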